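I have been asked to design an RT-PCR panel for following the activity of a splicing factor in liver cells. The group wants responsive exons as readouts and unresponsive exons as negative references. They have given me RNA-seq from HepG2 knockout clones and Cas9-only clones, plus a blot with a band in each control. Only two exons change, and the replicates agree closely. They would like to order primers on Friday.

These data come from single cells that were taken through selection and expanded for weeks. A control clone can emerge from that process healthy, with a visible band, yet with far less of the factor than its parent line. If ours did, the two hits may just be the most sensitive exons, and I could pick real targets as negative references.

Writing f(x) for the spliced fraction at protein level x, I have f(control) − f(0), but the panel depends on f(parental) − f(0). A control at a quarter of the parental level would show a quarter of a linear response and perhaps none of a threshold response. Replicates would still agree.

Before choosing primers, I need to do the following.

1. Above all, I will grow parental cells, several controls and the knockouts together, then quantify the factor on one blot against diluted parental lysate, with a loading marker.
2. I will keep controls near the parental level and measure splicing in the parent too. Weak controls can nominate sensitive readouts at comparable depth, but cannot establish negative references.
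3. I will score each event as spliced/(spliced + unspliced), since junction counts also track abundance.
4. I will check several established targets by RT-PCR. Our two hits cannot vouch for the other exons.
5. I will restore the factor in a knockout at graded doses up to the parental amount, and deplete it acutely in parental cells in case the clones have adapted. If the parent differs from both clone types, rescue will help separate dosage from other clonal changes.
6. Until then, I will label flat exons "unchanged between these clones, with regulation at normal levels still possible."

The evidence for weak controls comes from one cell line, so ours may be fine. The blot will tell me, and the primer order should wait for it.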